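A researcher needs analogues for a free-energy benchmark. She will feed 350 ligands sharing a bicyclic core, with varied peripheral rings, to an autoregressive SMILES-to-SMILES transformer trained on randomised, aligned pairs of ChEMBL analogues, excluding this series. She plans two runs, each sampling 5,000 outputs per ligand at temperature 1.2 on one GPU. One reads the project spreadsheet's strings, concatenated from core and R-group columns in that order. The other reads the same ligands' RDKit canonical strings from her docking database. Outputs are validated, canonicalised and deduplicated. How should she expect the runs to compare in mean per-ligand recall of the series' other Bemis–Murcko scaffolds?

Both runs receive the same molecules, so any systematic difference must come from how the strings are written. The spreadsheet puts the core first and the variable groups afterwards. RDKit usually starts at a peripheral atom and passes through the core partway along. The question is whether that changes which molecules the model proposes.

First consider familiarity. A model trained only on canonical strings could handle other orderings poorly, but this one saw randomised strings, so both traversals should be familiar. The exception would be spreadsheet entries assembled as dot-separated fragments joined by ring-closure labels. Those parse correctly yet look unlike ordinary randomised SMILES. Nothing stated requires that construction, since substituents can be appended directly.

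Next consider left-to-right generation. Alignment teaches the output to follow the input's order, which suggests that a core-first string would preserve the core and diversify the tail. Does randomisation remove that tendency? It changes the atom where a pair starts, but alignment still tends to give both strings the same opening. The model is therefore probably rewarded for copying whatever comes first and diverging later.

Recovering another scaffold in this series means keeping the bicycle while changing a peripheral ring. The spreadsheet order suits that, whereas a canonical string often protects a substituent and exposes the core to edits. All 350 ligands share the core, so averaging will not cancel the bias.

She should expect clearly higher recall from the spreadsheet run, and risks missing scaffolds with canonical inputs. The mechanism is inferred and does not fix the size of the gap, which comparing core retention and recall on a few ligands would reveal.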